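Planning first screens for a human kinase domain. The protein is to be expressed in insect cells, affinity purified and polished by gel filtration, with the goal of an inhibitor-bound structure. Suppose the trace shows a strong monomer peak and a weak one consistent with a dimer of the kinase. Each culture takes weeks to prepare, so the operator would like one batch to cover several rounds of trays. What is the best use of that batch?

Check both species while they are fresh. The usual economy is to retain the monomer and draw on a refrigerated tube for weeks. That leaves the other species untested and assumes storage is harmless. A His-tagged bacterial protein offers a warning: according to reports, its minor dimer alone gives crystals, and time at 4 °C raises the dimer content while reducing crystallization. This does not establish anything about a kinase, but it makes the following checks worthwhile.

1. Collect the two peaks into separate tubes. Save the weak one even if it will fill only part of a plate.
2. Concentrate each to a level the kinase tolerates, add inhibitor in the same way to both, and screen them right away. Let the drops decide which pool to pursue.
3. Snap-freeze what remains in small aliquots in liquid nitrogen. Some proteins tolerate freezing poorly, so thaw one and confirm that it crystallizes before scheduling later rounds around the rest.

If the monomer gives the useful crystals, continue with it. If the dimer does and there is too little, do not refrigerate the whole batch in the hope of making more. Cold storage might damage the protein, and repeating gel filtration might not repair it. Test a small amount as follows.

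4. Establish a reproducible hit, then set replicate drops of freshly purified dimer.
5. Hold a little of that preparation, either unseparated protein or monomer, for three days at 4 °C.
6. Run it over the column and immediately set any recovered dimer at the same concentration and in the same condition as the fresh drops.

If it crystallizes just as well, try ageing a larger share. If it does worse, or too little dimer forms to be useful, start another insect cell culture and use that protein fresh.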